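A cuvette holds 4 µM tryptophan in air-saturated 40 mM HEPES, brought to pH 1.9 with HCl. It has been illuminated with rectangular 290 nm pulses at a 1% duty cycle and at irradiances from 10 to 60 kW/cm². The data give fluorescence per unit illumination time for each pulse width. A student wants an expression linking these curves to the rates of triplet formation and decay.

Reading these curves as dark-state build-up fails in unbuffered acid, where slow protonation changes apparently add a microsecond brightening. This sample contains 40 mM HEPES, so exchange is fast and the ordinary derivation applies.

Below saturation, molecules enter the triplet at b = σΦ·τ·kisc, the product of excitation rate, fluorescence lifetime and intersystem crossing rate. They leave at kt. The triplet fraction T therefore obeys:

dT/dt = b(1 − T) − kt·T

The low duty cycle lets each pulse begin with T near zero. Defining λ = b + kt and A = b/λ gives:

T(t) = A[1 − exp(−λt)]

Fluorescence follows 1 − T, so its normalized average over width w is:

F(w) = 1 − A + A[1 − exp(−λw)]/(λw)

It follows that kt = λ(1 − A) and kisc = Aλ/(σΦ·τ), with τ about 1 ns at this pH.

Fit the existing curves together, sharing kisc and kt across irradiances. For longer pulses, extend the model with a radical relaxing in 60–100 µs and a slower dark state. No proton-exchange term or new sample is needed.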